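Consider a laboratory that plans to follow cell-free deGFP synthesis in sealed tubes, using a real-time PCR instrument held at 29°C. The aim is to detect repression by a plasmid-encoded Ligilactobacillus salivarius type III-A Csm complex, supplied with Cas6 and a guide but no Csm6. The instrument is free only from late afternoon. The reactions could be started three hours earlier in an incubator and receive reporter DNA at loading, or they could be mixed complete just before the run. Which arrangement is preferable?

The customary choice is to start early so that a multisubunit complex can assemble, but this can remove the very signal being sought. Without Csm6, three hours of pre-expression can erase repression by L. salivarius Csm, and reading tubes instead of wells offers no protection. The loss is unexplained and is known from only one guide and extract.

The better starting point is to combine effector, polymerase and reporter plasmids at once. Use several guides, including some against early transcript sites whose flanks cannot pair with the crRNA's repeat-derived tag. After 16 hours, subtract the fluorescence of mix alone from each endpoint and divide by the similarly corrected nontargeting value.

A negative result requires a second experiment, in which the best candidate and a nontargeting guide are run under both arrangements, in triplicate, from one lot of mix. Inspect the raw signals, since a ratio to a collapsed control means little. If both arrangements fail, further guides and a direct RNA cleavage assay should follow. For the first run, mix the reactions complete just before loading.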